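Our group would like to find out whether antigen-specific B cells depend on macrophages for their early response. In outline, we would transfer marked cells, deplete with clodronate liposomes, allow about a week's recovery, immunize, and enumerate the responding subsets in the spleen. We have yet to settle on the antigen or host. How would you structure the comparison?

Build it around a count of the whole B cell population, since fewer responders in a spleen with fewer B cells need not mean poorer priming. In CD4-depleted mice immunized with sporozoites eight days after clodronate, that population can be profoundly reduced, and plasmablasts are the one donor subset detectably reduced beyond it. Experience differs among labs, and other hosts or antigens may behave differently, so use this as your starting plan.

1. Measure total splenic lymphocytes and B cells with beads in clodronate and empty-liposome groups, and show them as results in their own right.
2. If they are lower, run three or four unimmunized recipients per treatment. Equal donor frequencies among B cells support scaling to the pool.
3. Scale each subset as 100 × subset count ÷ B cells in that spleen.
4. Give each subset's percentage of donor cells too, to reveal selective changes.

Base your conclusion on absolute counts if totals or unimmunized donor numbers hold steady, and on the scaled values if donor cells and the pool fall together.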